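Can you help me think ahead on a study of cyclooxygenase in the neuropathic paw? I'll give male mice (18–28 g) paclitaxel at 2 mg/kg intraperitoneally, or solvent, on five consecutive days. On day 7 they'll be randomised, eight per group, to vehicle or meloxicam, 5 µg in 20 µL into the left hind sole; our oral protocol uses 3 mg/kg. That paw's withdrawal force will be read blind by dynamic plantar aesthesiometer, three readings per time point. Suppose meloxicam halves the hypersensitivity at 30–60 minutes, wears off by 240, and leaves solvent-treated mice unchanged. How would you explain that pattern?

The first thing to settle is where the drug is acting, since meloxicam injected into the sole will reach the circulation. Five micrograms in an 18–28 g mouse is 0.18–0.28 mg/kg, about 11 to 17 times below your oral dose. Meloxicam is well absorbed orally, so the change of route won't close that gap. For a systemic explanation, that small dose would have to halve neuropathic hypersensitivity, which is unlikely. Meanwhile, the paw receives a solution of about 0.7 mM, ample to inhibit cyclooxygenase even after considerable dilution. An early effect that fades by four hours also fits a local depot dispersing. Since paclitaxel affects both sides, reading the right paw would be an easy confirmation, and I would expect it to stay hypersensitive.

That high local concentration does limit what you can say about isoforms. Meloxicam's preference for COX-2 is modest, so near the injection site it probably inhibits COX-1 too. This leaves your cyclooxygenase question intact.

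The needle and 20 µL volume could also cause some inflammation for meloxicam to relieve. However, the vehicle groups receive the same injection, and the unchanged solvent-treated mice argue against both that explanation and simple numbness or motor impairment.

I would read the pattern as a local, reversible reduction in hypersensitivity, most likely because ongoing prostanoid synthesis in the paw helps sensitise sensory endings after paclitaxel. The effect wears off as meloxicam leaves and synthesis resumes, and control mice are unaffected because normal mechanical thresholds depend little on prostanoids. The remaining hypersensitivity could reflect axonal changes, central sensitisation or incomplete inhibition, so a single dose doesn't establish that exactly half depends on cyclooxygenase.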